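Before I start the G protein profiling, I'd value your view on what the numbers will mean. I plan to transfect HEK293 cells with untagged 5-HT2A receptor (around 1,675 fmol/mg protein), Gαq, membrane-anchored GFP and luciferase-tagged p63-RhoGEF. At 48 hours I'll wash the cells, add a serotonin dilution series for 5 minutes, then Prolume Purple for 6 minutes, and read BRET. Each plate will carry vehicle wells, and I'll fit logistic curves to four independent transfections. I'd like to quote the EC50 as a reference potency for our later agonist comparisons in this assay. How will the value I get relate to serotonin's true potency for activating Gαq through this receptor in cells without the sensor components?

The obvious reading is that you'll get serotonin's potency in this particular assay. Could the cells' own serotonin receptors contribute? They would need to activate Gαq appreciably, and HEK293 cells have little such response beside 1,675 fmol/mg of 5-HT2A, so I'd dismiss that. Transferring the number is harder. Receptor reserve, added Gαq and a sensor that binds active Gαq all influence the EC50, plausibly lowering it, by an amount these curves can't reveal. There is no single true cellular potency independent of expression and readout. Your intended use holds, though: quote it as an assay-specific reference, keep expression and timing constant, and run serotonin alongside each later agonist.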